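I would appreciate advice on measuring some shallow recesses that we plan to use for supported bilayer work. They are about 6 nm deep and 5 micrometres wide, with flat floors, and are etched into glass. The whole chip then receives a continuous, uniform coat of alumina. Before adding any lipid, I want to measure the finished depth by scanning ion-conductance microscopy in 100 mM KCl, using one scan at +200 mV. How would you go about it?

An ion-conductance image traces the surface plus the small clearance that the feedback maintains beneath the pipette. A measured depth therefore includes any difference in clearance between the top and the floor.

That matters when the two levels differ in charge. Gel-phase bilayers on bare mica, for example, change apparent height with bias, and averaging opposite polarities does not recover their thickness.

Your floors and surrounding surface are both alumina, in the same solution. However charge and voltage set the clearance, it is the same on both levels and cancels. One bias is sufficient, so your plan is sound.

1. Let the chip equilibrate in the KCl and wait for a steady current.
2. Scan at +200 mV with a fixed setpoint, including flat surface on both sides of a recess.
3. Level the image using that upper surface, and exclude pixels near the walls.
4. Subtract the mean floor height from the mean upper height.

Repeat on several recesses to get the spread, and report those depths without a charge correction.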